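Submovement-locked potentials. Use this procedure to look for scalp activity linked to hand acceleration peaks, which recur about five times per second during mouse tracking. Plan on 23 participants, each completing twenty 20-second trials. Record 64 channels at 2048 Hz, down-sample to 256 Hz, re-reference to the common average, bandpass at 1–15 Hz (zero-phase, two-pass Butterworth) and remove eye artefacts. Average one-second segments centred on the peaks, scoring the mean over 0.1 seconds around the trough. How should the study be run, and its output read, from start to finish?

A trough at a consistent latency and scalp location would indicate activity time-locked to submovements. Each participant supplies 400 seconds of tracking, or roughly 2,000 peaks, enough to resolve a potential of about a microvolt.

Could the filter have made that trough? Serious distortion would require a large slow wave near or below the 1 Hz edge, or a sharp transient with substantial energy above 15 Hz. Here, events recur at about 5 Hz, and a deflection lasting around 0.1 seconds lies mostly within the passband. Two-pass filtering adds no phase delay, and slight smoothing or ringing has little effect on a 0.1-second mean. The filter is suitable for this measurement.

Record hand position and EEG with synchronized timing. Down-sample with anti-aliasing, re-reference and filter the continuous recording, then remove eye artefacts. Identify acceleration peaks from smoothed hand position using one fixed rule, extract 0.5 seconds on either side, and discard contaminated segments. Average within each participant. Choose the electrodes and scoring window in advance or from independent data, then test the 23 scores against those from randomly timed events.

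Report mean amplitude with its confidence interval, trough latency and scalp distribution. Expect smaller flanking waves about 0.2 seconds away, because each segment includes neighbouring submovements. A trough that is reliable across participants can be read as a submovement-locked potential.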